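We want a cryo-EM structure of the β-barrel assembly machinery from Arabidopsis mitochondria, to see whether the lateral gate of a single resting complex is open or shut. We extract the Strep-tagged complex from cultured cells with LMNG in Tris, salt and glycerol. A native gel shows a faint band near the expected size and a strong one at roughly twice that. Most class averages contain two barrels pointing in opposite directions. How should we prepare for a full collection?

Purify again with 200 mM arginine present from solubilization through affinity elution. This follows from how the particles probably arise. In the membrane, all copies face one way. Once extracted, they tumble, and exposed barrel edge strands can join upside down, holding the gates open. Keeping those pairs confounds your question, and sorting them out wastes most of your protein. Pairing must therefore be suppressed as soon as it becomes possible. Arginine probably does this by weakening nonspecific contacts.

Work cold, and check pH after adding arginine.

1. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Add 2% LMNG last and mix for 1.5 hours.
2. Clarify and bind to Strep-Tactin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
3. Elute with 2.5 mM desthiobiotin in wash buffer.
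4. Run size exclusion without arginine in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to about 5–6 mg/mL.
5. Compare with an untreated preparation by blue-native PAGE, including the final concentrate. Confirm every subunit by SDS-PAGE, and inspect class averages for remaining pairs.

The evidence is limited to a fungal complex, so measure the benefit in your plant material and expect some dimers to persist. Keep the lowest dose that gives mostly single copies.

If arginine fails, heat purified protein with candidate additives from 20 to 95 °C at 1 °C per minute, alongside buffer and water controls, following unfolding and aggregation. Stability does not reveal oligomeric state, so test each hit from extraction onward, at lower doses too, and let the native gel decide.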